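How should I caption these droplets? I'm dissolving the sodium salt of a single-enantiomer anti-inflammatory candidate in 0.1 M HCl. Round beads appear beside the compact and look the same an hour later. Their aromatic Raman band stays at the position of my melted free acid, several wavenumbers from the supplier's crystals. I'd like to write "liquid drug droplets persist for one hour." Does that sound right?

Your data don't support "liquid" yet. A different polymorph can share the melt's band position and keep the outline of the droplet it grew in, so those beads could have crystallized while you watched.

Repeat the run, logging pH, and examine wet beads, compact surface and sediment separately every few minutes. Since your compound is enantiopure, use second harmonic generation imaging, which detects noncentrosymmetric crystals and gives no bulk signal from liquid. Check for a narrow peak at half the laser wavelength to exclude fluorescence, rotate the polarization on dark beads, and overlay a Raman map to identify residual salt. Polarized microscopy is an alternative if you lack the equipment.

Also compare full spectra with the melt, including 2850–3100 cm⁻¹. Follow up shoulders or signs of order with powder diffraction, bearing in mind that drying may alter the form.

Call the beads amorphous only at times when everything matches and no order appears. For now, write: "The band differs from the supplier's crystals but cannot distinguish amorphous drug from another crystal form."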